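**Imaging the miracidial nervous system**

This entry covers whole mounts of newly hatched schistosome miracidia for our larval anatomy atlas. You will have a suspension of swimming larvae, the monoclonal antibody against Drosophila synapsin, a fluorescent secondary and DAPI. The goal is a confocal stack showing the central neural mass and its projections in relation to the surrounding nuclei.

1. **Leave out Proteinase K.** Although it is a common way to open whole mounts, it compromises synapsin staining in cercariae, probably by destroying the epitope. The enzyme-free procedure also works in miracidia.
2. **Fix in 4% formaldehyde for 2 hours.** Rinse in PBSTx (PBS, 0.3% Triton X-100) to remove fixative.
3. **Treat with 1% SDS in PBS for 20 minutes** to admit antibodies. Room temperature avoids precipitation. Keep both this step and the long fixation, since their individual contributions are unknown.
4. Rinse, then reduce background with about 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
5. Allow the primary and then the secondary (1:400–1:500) to diffuse in overnight at 4 °C. Wash for over 2 hours between them to clear unbound antibody.
6. Wash, add DAPI and inspect the nerves themselves. If they are weak, try tyramide amplification, because digestion risks removing the target.

Support for this procedure is qualitative. For adults or other synapsin antibodies, first compare aliquots with and without enzyme, structure by structure.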